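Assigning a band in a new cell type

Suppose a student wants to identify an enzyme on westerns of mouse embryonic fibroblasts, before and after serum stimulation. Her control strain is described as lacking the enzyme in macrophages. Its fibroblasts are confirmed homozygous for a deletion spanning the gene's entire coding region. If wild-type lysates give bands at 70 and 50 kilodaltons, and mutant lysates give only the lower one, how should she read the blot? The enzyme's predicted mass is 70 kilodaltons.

Carrying a negative control from one cell type to another requires care when the mutant gene could still encode protein. A mouse splice-donor substitution leaves the coding exons intact, and such a mutant can show protein in embryonic fibroblasts despite a reported blank in macrophages. The likely reason is that some transcripts remain productive. Although many splice alleles are effectively null, an untested one needs a total-protein blot beside wild type and a validated null.

Here the whole coding region is missing. No change in splicing, cell type or stimulation can restore the enzyme, so the ordinary comparison of two genotypes is sufficient. It proceeds in four steps.

First, confirm that the lanes are comparable. Equal amounts of wild-type and mutant lysate should be on one membrane, with a general protein stain showing even loading and transfer. This excludes an underloaded lane as the reason for a missing band.

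Second, find the signal that depends on the gene. The 70-kilodalton band has the predicted mass, appears in wild type and disappears with the deletion. It can be assigned to the enzyme.

Third, account for the signal that persists. The 50-kilodalton band occurs in cells that have no coding sequence for the enzyme, so it cannot be a shortened form of it in those cells. It represents something else recognised by the detection reagents. Another antibody would be needed if this band overlapped the target, but these two are easily resolved.

Fourth, measure the upper band at an exposure within the linear range, subtract local background, and divide by the loading signal for that lane. Compare resting and stimulated cells across independent cultures in the usual way.

The student needs no additional mouse line. She should keep these fibroblasts as her negative control, mark the lower band as nonspecific, and quantify the upper one.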